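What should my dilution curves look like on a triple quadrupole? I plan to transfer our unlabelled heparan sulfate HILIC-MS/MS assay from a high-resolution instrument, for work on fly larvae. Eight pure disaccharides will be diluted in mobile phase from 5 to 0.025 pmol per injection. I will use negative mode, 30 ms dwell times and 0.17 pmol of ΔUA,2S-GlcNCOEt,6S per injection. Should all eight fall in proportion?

Best answer: Suppression by larval extract is the obvious worry, but these are pure compounds in mobile phase.

More relevant is that your targets drop two-hundredfold while a chemically similar companion never drops at all. If the companion contributes to a target's signal, that signal approaches a plateau instead of zero.

At your bottom level, the standard outnumbers its nearest relative, ΔUA,2S-GlcNAc,6S, about seven to one. I would suspect that curve of flattening first, with a healthy-looking peak that exaggerates your sensitivity.

An analogue standard can fix the lower limit for the analyte most like it. At high resolution, this one can leave that disaccharide needing about ten times more material than the rest, trisulfated included. If the cause is an N-acetyl impurity, as seems plausible, it will follow you to any analyser, but your instrument needs its own check. Before the concentrated standards, inject the spike alone in replicate at several strengths and monitor all eight channels. Background from it should scale with dose. Include several calibrants between 0.025 and 0.25 pmol, and look for a positive intercept before subtracting anything.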